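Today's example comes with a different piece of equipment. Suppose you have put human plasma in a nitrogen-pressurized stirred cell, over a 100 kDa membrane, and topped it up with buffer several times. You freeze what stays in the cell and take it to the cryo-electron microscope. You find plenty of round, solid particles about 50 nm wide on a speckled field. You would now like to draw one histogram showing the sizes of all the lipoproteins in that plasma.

Please hold off on that histogram, because it would lean toward the large particles. Whether you push with gas or with a centrifuge, the membrane keeps immunoglobulins and fibrinogen, and some albumin survives your washes. The microscope superimposes everything through the depth of the ice. A big VLDL still stands out against all that protein, but little LDL gets lost, even though it is far more numerous.

So what should you do? Keep any grid with thin vitreous ice and recognizable VLDL, meaning solid spheres of about 30–80 nm with no bilayer. The speckle is normal. You may meet a small vesicle now and then, but don't insist on one. Write "putative" beside anything of 18–25 nm.

If you want cleaner VLDL and vesicles, run a 35 nm size exclusion column, remembering that it depletes LDL too. For LDL diameters, try density ultracentrifugation or turn to NMR.

Nobody can tell you what fraction you are missing, since the evidence is qualitative. You can test your own setup by adding the same amount of purified LDL to buffer and to your retentate, then imaging both.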